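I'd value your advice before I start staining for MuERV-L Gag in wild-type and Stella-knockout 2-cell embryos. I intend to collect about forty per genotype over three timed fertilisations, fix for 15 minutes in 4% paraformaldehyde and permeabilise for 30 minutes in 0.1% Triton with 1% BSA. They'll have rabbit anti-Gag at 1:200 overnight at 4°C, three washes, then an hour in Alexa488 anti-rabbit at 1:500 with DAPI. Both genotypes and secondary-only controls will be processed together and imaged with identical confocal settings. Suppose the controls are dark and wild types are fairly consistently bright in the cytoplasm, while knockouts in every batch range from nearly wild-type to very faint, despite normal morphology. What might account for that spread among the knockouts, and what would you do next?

I'd read that as real embryo-to-embryo variation in MuERV-L activation, with Stella loss impairing it to differing degrees. Next I'd quantify it and ask whether the RNA varies in the same way.

MuERV-L switches on in a steep burst during zygotic genome activation. If Stella makes that burst reliable without being absolutely required, some knockouts will get there while others activate weakly or late. Normal morphology fits, since the first cleavage runs largely on maternal stores. And with the spread recurring in every batch beside consistent wild types, uneven staining is a poor explanation.

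Could the antibody be seeing something else? Dark secondary-only controls don't address that. But ordinary cross-reactivity should light up both genotypes, and your faintest knockouts put a low ceiling on any shared background. An off-target protein would have to be both abundant and variably Stella-dependent, whereas bright cytoplasm at the 2-cell stage is just what Gag should give. I'd take the signal as Gag.

So I'd measure background-subtracted cytoplasmic intensity per embryo, blind to genotype, and plot every embryo by batch, comparing spread as well as average. Then I'd combine Gag staining with MuERV-L RNA FISH in early and late 2-cell embryos, timed from first cleavage. Low RNA in the faint embryos would point to reduced transcription or RNA stability, and normal RNA to translation or protein turnover. Catching up later would indicate a delay, while staying faint would suggest failed activation.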